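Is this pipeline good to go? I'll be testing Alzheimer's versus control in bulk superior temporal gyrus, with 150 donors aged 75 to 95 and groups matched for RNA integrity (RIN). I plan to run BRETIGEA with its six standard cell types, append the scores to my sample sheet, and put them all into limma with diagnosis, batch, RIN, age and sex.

People will ask about postmortem degradation, but you have both matched and modelled RIN.

I'd look instead at "put them all in", which lets the package's menu decide what your data can measure. A method that extracts the strongest pattern from a set of variables always finds one, even among variables with next to nothing in common.

That describes BRETIGEA's oligodendrocyte progenitor (OPC) markers in elderly cortex, although the reason isn't known. Their typical pairwise correlation is about 0.1, whereas the other types run from about 0.4 for microglia to 0.7 or 0.8 for neurons. Change the OPC markers and the estimate changes too. How far this distorts fold changes hasn't been measured, but readers would wrongly assume that OPC abundance was accounted for.

Make neuron, astrocyte, microglia, oligodendrocyte and endothelial scores your default, and verify that on your own matrix first. Get the median pairwise Pearson correlation for each type's top 100 markers. Then sample 50 of its top 500 at random (25 of 250 for OPCs), score them, repeat 100 times, and correlate the repeats. Keep types with coherent markers and repeatable scores, taking 0.4 as a rough guide, and run limma with those.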